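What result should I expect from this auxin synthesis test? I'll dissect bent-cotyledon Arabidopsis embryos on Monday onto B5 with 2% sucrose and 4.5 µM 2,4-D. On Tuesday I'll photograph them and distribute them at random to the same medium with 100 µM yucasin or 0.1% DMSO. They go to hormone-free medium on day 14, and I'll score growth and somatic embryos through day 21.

Best answer: When success means that an inhibitor stops something forming, ask whether it could simply kill the starting material, since that would exaggerate the pathway's importance. With yucasin, embryos exposed immediately after dissection can all die, for reasons unknown, leaving a zero that can't be read without proof of survival.

That failure needs freshly dissected tissue to meet the drug, and yours never does. By Tuesday it has had the one inhibitor-free day that allows survival, and both groups get the same transfer.

Run it as written. Expect living explants that make fewer somatic embryos than the controls, and read that reduction as support for a role of auxin synthesis.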